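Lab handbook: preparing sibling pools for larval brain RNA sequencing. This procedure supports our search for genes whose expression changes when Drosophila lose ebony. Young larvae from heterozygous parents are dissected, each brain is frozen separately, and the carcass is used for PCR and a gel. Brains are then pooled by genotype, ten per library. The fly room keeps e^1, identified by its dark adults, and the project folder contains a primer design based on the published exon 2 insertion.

The primer design rests on a published annotation, while our stock has been identified only by colour. Dark e^1 flies can give a wild-type-sized product at that site. Mutant brains would then enter the control pools, or the heterozygote pools if a transposon primer were added and amplified. Pooling makes these errors irreversible, so settle the allele first.

1. Amplify across the site in dark homozygous e^1 adults, because laboratories report mixed results and stocks may differ. A wild-type-sized band rules out the existing design.
2. Use e^11 unless the project specifically requires e^1. Its confirmed deletion of about 500 bp gives a mutant band that can be scored directly.
3. Compare overlapping amplicons across ebony in homozygous e^11 and control adults, and sequence the shortened product. This establishes the breakpoints in our own flies.
4. Place primers outside both breakpoints so that both chromosomes amplify. For a normal product of L bp, expect about L − 500 bp from the mutant, such as 1,100 and 600 bp. Heterozygotes show both.
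5. Outcross to the control line for about six generations, since background variants also alter expression.
6. Test carcasses of known heterozygotes with the routine extraction. The short product can dominate, which would send carriers into mutant pools.
7. Check that calls approach 1:2:1 before combining brains, because a large departure may reveal scoring errors.
8. Verify loss of Ebony by western blot if needed. The protein is undetectable in e^11 although the mRNA can be elevated, so abundant ebony reads do not show that a pool is mislabelled.
9. Confirm key expression changes independently, for example by RNAi, because alleles can differ biologically.

If e^1 is essential and fails step 1, follow it with a larval-visible balancer, noting that many carry ebony mutations themselves. Alternatively, sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes.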